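**Attributing an effect.** Anything tested only against its own absence gets credit for what similar material would also have done.

Beetle larvae lacking a digestive enzyme survive better when fed a replacement. Yet boiled enzyme or an unrelated protein also helps, probably as easily reached food, so comparison with plain buffer exaggerates the value of catalysis.

Bacterial mutants are often repaired with a gene switched on by sugar. In a sugar-metabolism mutant, the sugar alone can restore the lost trait, making the gene look responsible. In both cases, the treatment supplies more than the function being tested.

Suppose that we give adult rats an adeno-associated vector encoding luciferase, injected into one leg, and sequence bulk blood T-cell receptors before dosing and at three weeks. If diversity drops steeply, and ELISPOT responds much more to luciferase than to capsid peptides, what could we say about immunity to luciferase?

Luciferase expression corresponds to the catalysis or the repaired gene, and the particles to the protein or sugar that comes along. T cells expanding against the preparation would inflate luciferase's apparent effect, and a peptide ELISPOT could miss them. We could claim a luciferase response, but not that it caused the drop.

Empty lentiviral vector can rival a vaccine in mice, reducing diversity around tenfold even with such a lopsided ELISPOT. Check whether our system behaves likewise:

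1. Add empty-vector rats, matching production, dose, route and schedule.
2. Sequence both groups before and after dosing, and downsample equally.
3. Compare log fold changes in diversity, crediting luciferase only with the excess.
4. Compare clones above 1% and V/J usage, which may separate groups that diversity cannot.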